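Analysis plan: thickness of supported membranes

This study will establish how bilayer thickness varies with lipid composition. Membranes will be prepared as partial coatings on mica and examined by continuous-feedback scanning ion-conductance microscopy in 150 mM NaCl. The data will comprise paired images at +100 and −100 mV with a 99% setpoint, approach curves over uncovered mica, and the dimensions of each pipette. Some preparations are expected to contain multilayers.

The primary outcome will be the step between stacked layers of the same composition. A step will qualify only if it is absent from the aligned difference image, indicating equal charge.

Membrane-to-mica heights will not be averaged across polarities. Because probe standoff decreases on both sides of approximately zero charge, such averages would confound composition's effects on charge and thickness.

Charge contrast will be a secondary outcome, calculated in mC/m² as 5.8 times h(−100) − h(+100) in nm, for inner radii of 10–50 nm.

Where stacks are lacking, standoffs d will be computed by Poisson–Nernst–Planck simulation of each pipette. Mica's charge will be fitted to the standoff difference between biases in its approach curves, and adding the contrast will give the membrane's charge. Thickness will then be h − d_membrane + d_mica, reported with both raw heights.

Support for this correction is limited to a few gel-phase lipids, so these values will be marked as estimates and checked by atomic force microscopy at about 100 pN. Agreement between corrected polarities will not count as validation.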